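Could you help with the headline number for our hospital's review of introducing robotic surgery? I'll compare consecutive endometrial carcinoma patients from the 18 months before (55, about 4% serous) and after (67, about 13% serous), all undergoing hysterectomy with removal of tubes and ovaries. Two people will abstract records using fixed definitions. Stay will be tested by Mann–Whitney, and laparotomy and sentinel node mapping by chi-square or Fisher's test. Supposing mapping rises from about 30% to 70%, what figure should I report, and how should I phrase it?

The periods differ in histology, and serous carcinoma can change how nodes are assessed, so case mix deserves a check. The shares correspond to about two patients before and nine after, a shift of nine percentage points. Even if histology completely determined mapping, that shift could explain only about nine points of a forty-point rise. If all nine later serous patients were mapped and neither earlier one was, excluding them would still leave roughly 31% against 66%. Serous disease may also prompt full lymphadenectomy instead of mapping, which would work against the increase. The imbalance could matter more for small differences in stay or laparotomy, but it cannot account for this result.

The other consideration is that practice may have changed over the same three years, through growing acceptance of sentinel mapping, surgeon training or fluorescence imaging arriving with the robot. These could contribute materially, and the comparison cannot separate them from the platform itself. They would not alter the observed change in the hospital's care, however, so they affect only how strongly its cause is worded.

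The headline should be the absolute increase of about 40 percentage points, with both rates shown. Suitable wording is: "Among consecutive patients undergoing hysterectomy for endometrial carcinoma, sentinel node mapping rose from about 30% of 55 patients in the 18 months before robotic surgery was introduced to about 70% of 67 in the 18 months afterwards, an increase of 40 percentage points (95% confidence interval roughly 23 to 55)." The final version should use exact counts and say whether mapping means attempted or successful. "After the introduction of robotic surgery" is justified, and a brief note can add that the higher serous share is too small to explain the rise.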